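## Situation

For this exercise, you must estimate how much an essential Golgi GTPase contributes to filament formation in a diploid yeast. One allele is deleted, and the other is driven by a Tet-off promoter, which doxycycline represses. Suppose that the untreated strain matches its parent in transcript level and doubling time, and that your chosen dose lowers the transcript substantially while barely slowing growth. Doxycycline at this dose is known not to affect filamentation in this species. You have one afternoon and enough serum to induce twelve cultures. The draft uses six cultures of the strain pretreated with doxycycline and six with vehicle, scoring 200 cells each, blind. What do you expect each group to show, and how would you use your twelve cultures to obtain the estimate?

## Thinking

My first expectation is that the vehicle cultures will filament well and the doxycycline cultures will make fewer or shorter filaments, since polarized growth needs sustained Golgi traffic. But would that difference measure the GTPase's contribution?

A direct drug effect is excluded by what is known about this dose, so I need not spend cultures on it. General sickness is an unlikely explanation because growth barely slows. Residual protein could soften the phenotype, but with an essential gene I can only measure partial depletion anyway. Blind scoring of 200 cells is adequate, with the culture as the replicate.

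That leaves my assumption that the vehicle group is normal. This strain has one allele under a foreign promoter. It matches its parent in transcript and doubling time, but I have no evidence that the match holds during serum induction. The native promoters might raise expression then, while the Tet-off promoter would not follow. And if a substantial knockdown barely slows budding, doubling time is plainly insensitive to this protein's supply. Filament formation may be much more demanding. Strain construction could also have left a defect that shows only in serum.

So the untreated strain might already filament poorly. Both draft groups could then look alike, and I would infer a small contribution from a comparison that lacked a normal baseline. I regard this as a real risk rather than the most probable result, but six replicates per group cannot resolve it, while dropping to four widens the standard error by only about a fifth.

I expect the parent to filament strongly and the repressed strain least, and I am least sure where the vehicle group will fall. I will induce four cultures of the parent with vehicle, four of the engineered strain with vehicle and four with doxycycline. If the first two agree, the drop with doxycycline is my estimate at this depletion. If they differ, I will report that drop as a likely underestimate, alongside the gap from the parent, which I cannot yet attribute wholly to the GTPase.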